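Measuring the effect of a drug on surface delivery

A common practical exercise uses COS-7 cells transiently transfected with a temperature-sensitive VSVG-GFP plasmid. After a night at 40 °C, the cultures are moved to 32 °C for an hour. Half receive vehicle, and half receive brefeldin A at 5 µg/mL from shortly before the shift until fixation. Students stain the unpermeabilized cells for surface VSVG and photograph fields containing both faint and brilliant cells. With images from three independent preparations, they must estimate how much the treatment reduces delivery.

The amount of cargo a cell makes matters most when a treatment leaves part of its export capacity working. After depletion of SEC23A alone, for example, lightly loaded cells transport almost normally, probably by using SEC23B, while heavily loaded cells fall behind. Such experiments need separate results for each expression level, because a single average understates the defect.

This exercise uses brefeldin A at a dose that essentially shuts down traffic from the ER through the Golgi, and the drug is present throughout release. Faint and brilliant cells are both blocked. An ordinary comparison of whole populations therefore answers the question.

1. Check that neither channel saturates the detector and that acquisition settings match between conditions, so that intensities can be compared.
2. Outline all healthy, GFP-positive cells. Select them in the GFP channel, since choosing by surface stain would remove the very cells in which the drug worked.
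3. Subtract background from each channel. Untransfected cells on the same coverslip provide an estimate that includes autofluorescence and nonspecific antibody binding.
4. Divide each cell's corrected surface signal by its corrected total GFP to obtain its transport value.
5. Take one median per condition in each preparation, and calculate R = treated median / vehicle median. Percentage inhibition is 100 × (1 − R).
6. Report the three inhibition values with their mean and spread. The preparation is the unit of replication, because cells on one coverslip share their handling.

Expect surface staining in treated cells to lie close to background at every brightness. If it does not, check the drug stock, the temperature of the overnight incubation, and whether fixation let antibody into the cells. With the block working as intended, one inhibition figure describes the result well.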